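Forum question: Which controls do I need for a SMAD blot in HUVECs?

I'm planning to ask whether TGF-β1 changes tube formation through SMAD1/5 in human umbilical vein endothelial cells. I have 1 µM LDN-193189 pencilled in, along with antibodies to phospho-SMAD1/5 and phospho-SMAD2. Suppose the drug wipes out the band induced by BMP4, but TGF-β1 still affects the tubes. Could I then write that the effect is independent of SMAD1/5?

Best answer: Results like those can arise because SMAD1/5 is dispensable, or because it is still being phosphorylated. In MDA-MB-231 and NMuMG mammary cells, 1 µM LDN-193189 stops the phosphorylation caused by BMP4 yet leaves part of that caused by TGF-β. Your BMP4 lane therefore cannot support the claim.

Give HUVECs the drug with and without TGF-β1, and harvest when phospho-SMAD1/5 peaks, usually around an hour. If the TGF-β1 lane is darker, signal is getting through. Keep the LDN-193189 and add a little SB-431542, a TGFBR1 inhibitor. Against 2 ng/ml TGF-β1, the working doses are 0.25 µM for MDA-MB-231 and 0.125 µM for NMuMG. Stay low, since 10 µM takes out SMAD2 signaling as well.

Follow-up: Is that certain to work in my cells?

Reply: In those two lines you can count on the pair to remove detectable induced phospho-SMAD1/5 and leave most phospho-SMAD2. Carryover to endothelium isn't established, so the doses are something to try. Blot both proteins, and take a treatment into the tube assay once it eliminates the first response and preserves the second.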